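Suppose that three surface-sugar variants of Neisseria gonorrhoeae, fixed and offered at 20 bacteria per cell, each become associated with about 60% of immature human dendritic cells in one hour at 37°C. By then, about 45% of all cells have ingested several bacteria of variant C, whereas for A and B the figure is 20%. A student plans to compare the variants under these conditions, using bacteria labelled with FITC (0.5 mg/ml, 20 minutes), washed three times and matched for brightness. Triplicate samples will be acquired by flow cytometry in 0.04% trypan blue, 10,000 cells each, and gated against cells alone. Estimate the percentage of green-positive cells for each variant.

I start with what the cytometer sees, which is fluorescein that still emits in the presence of trypan blue. The dye quenches accessible fluorescein but is excluded by living cells, so ingested bacteria stay green while surface ones go dark. If nothing had been ingested, I would expect close to background, even with 60% of cells carrying bacteria.

Could the outside bacteria escape quenching? Cells with only surface bacteria make up about 40% of the total for A and B and 15% for C. Complete failure would therefore give 60% for everything. If a tenth of those cells stayed above the gate, I would get roughly 24%, 24% and 47%, which tells the same story. Here, 0.04% is a normal working concentration, the dye remains present during acquisition, and fixed bacteria generally admit it, so even label beneath their surface should be accessible. I expect only a small residue. A sample incubated on ice and read with and without trypan blue would measure it.

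I also wonder whether ingested bacteria could be hidden, because fluorescein dims in acid. However, immature dendritic cells acidify phagosomes only modestly in the first hour, and these cells each contain several heavily labelled organisms. They would have to lose nearly all their signal to fall below the gate. Trypan blue could reach internal bacteria in leaky cells, but only the bacteria were fixed, so that should affect just the few dead cells.

My estimate is therefore roughly 20% green-positive for A, 20% for B and 45% for C, give or take a few points. The assay will report ingestion, and the shared 60% association would appear only if the trypan blue were left out.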